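Enzymologists reasonably expect that giving every substrate the same His6-tagged ubiquitin makes a fair comparison. However, the tag can suppress modification of one substrate and spare another, possibly through charge repulsion. Repeating the assay won't help, because even a pure reagent with a small addition can interact differently with a particular protein.

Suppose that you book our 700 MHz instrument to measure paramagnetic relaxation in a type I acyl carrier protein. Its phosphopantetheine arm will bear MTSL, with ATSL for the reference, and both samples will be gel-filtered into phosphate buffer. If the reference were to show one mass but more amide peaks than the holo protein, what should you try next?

Look at the small substitution presumed harmless, since added groups can create contacts without compromising purity. ATSL's acetyl group corresponds to the ubiquitin tag, and your protein to the sensitive substrate. This analogue can restrain the arm in two long-lived states, probably docked on the surface, though evidence is limited to one protein. Repurifying would probably waste material, while choosing one peak from each pair would overestimate any distances calculated from intensity ratios.

We advise setting the ATSL sample aside and reducing your MTSL sample once all its paramagnetic data are saved. Add ascorbic acid in fivefold excess and incubate for two hours at 25 °C. Avoid DTT and TCEP, which release the label. Check the pH, wait until the returning peaks stop growing, and use this spectrum as your reference after confirming that the extra peaks are absent.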